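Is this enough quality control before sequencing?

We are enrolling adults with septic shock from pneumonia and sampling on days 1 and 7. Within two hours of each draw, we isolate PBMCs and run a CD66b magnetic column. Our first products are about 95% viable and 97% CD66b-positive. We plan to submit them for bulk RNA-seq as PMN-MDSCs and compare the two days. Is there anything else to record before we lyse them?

Stain an aliquot of every product for CD14 and plot it against CD66b before you lyse anything. In sepsis, the column can retain CD66b-high CD14⁻CD15⁺ granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells. Both contribute to your 97%, so a shift in their balance by day 7 could look like gene regulation, especially as monocytes generally yield more RNA than mature neutrophils.

Run viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR on both input and product. Gate live singlets without cutting out monocytes. Fluorescence-minus-one controls define positivity, while the visible populations define low versus high. Treat CD15 as support only, since it can resolve these cells poorly in sepsis. The evidence for this mixture is limited, and only your own plots will tell you its size.

For granulocyte transcriptomes, sort the CD66b-high CD14⁻ population. Otherwise, submit "CD66b⁺ cells enriched from PBMCs" with both percentages, and test whether the day effect holds after adjusting for the monocytic share. An unqualified PMN-MDSC label also requires showing that the granulocytic cells suppress T cells.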